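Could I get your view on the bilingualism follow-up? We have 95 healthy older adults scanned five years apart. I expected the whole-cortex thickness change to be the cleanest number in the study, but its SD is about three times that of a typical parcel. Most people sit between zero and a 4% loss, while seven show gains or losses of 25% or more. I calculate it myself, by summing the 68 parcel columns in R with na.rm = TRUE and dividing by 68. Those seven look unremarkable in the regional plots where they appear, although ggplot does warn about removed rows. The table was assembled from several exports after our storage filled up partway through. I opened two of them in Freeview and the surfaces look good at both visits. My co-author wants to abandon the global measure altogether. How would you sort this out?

Keep the measure: this is almost certainly missing data. With na.rm = TRUE, missing parcels contribute zero, yet you still divide by 68. Losing 17 parcels produces roughly a 25% loss if they're missing at follow-up, or a 33% gain if at baseline. The ggplot warnings and good surfaces both fit.

1. Count missing parcels per scan with `rowSums(is.na(d[, parcels]))`, where parcels holds your 68 column names. Check everyone, because just one gap shifts the result by about 1.5%.
2. Regenerate the table in one pass per hemisphere using aparcstats2table with `--meas thickness`. If the full disk left stats files missing or truncated, check recon-all.log and rerun the unfinished steps first.
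3. Recalculate with rowMeans, leaving na.rm = FALSE so gaps stay visible. Alternatively, combine FreeSurfer's two hemisphere MeanThickness values, weighted by surface area, so small parcels aren't overrepresented.
4. If any outliers remain, look for zeros, shifted columns or mismatched IDs and visits, comparing against the original stats files.

If some values are unrecoverable, average only the parcels present at both of that person's visits, and report results with and without those people. Once repaired, the global SD should fall below that of a typical parcel, which should reassure your co-author. Averaging shrinks real differences in thinning along with the noise, though, so expect it to rank people about as reliably as a typical parcel, or slightly better. Rerun the regional models too, as they will have dropped the incomplete rows.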